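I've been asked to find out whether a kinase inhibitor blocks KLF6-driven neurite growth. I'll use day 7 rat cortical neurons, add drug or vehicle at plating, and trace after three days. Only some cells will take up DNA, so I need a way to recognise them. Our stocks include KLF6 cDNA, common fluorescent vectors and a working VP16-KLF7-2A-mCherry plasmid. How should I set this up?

Copying the KLF7 plasmid would be easy, but I'd be tying my protein to a marker on the strength of its cousin's performance. Even close relatives can differ in what they put up with, and a marker can shine perfectly well while its partner does little.

An inhibitor experiment needs a healthy effect to inhibit. If my construct shrank the gain in the vehicle wells, there would be almost nothing for the drug to remove, and I couldn't tell blockade from no blockade. KLF6 is known to have this difficulty: followed by 2A-mCherry, it can lose most of its growth effect, although VP16-KLF7 works that way. The reason is unknown, so I can't assume that putting the reporter first or using an IRES would help.

I'll therefore express untagged KLF6 from CMV, stop codon intact, with EBFP in the same backbone as the control. Each gets a separate EGFP plasmid, one part to four parts test or control, with total DNA matched. After confirming by staining that green neurons have extra KLF6, I'll compare the gain over EBFP with and without the drug.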